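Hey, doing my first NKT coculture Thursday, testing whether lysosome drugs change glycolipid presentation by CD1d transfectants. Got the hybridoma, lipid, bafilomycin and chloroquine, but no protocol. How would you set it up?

I'd drug and pulse the transfectants, then fix them before adding the hybridoma. That keeps the drugs off the NKT cells and stops loading from resuming after washout.

Pretreat for 30 minutes with bafilomycin (10, 30 and 100 nM), chloroquine (10, 30 and 100 μM) or vehicle, then add lipid for four to six hours with drug present. Assuming it's α-GalCer, try 10 and 100 ng/ml. Warm and sonicate the stock first, as it aggregates.

Wash in PBS, fix in 0.05% glutaraldehyde for 30 seconds, quench with 0.1 M glycine and wash three times. Plate 50,000 APCs with 50,000 hybridoma cells in 200 μl, in triplicate, and measure IL-2 by ELISA after 18 to 24 hours. Include no-lipid wells, untransfected cells or CD1d blockade, and unfixed vehicle APCs, since fixation costs signal. Check viability and surface CD1d before fixing.

Expect partial inhibition, because α-GalCer also loads at the surface. Gal-α-GalCer, which needs lysosomal processing, makes a good positive control for the drugs, and loss of LysoTracker signal confirms that bafilomycin worked. If fixation kills the response, use well-washed live APCs and accept some recovery.

Split the hybridoma on Wednesday, as overgrown cultures respond poorly.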